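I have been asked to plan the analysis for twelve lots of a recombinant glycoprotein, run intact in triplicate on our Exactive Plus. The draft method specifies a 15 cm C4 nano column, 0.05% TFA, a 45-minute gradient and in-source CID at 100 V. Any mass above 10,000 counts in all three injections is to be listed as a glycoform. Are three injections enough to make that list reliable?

My rule treats repeatability as proof of identity, while trusting one voltage to remove anything loosely attached. If that stage puts too little energy into the ions, the same complexes will survive every time, and no amount of replication will expose them.

Here those would be TFA adducts. Satellites of abundant glycoforms could pass in all three runs, while real but weak forms, with their signal divided, could fail. My list would be wrong in both directions.

So acquisition comes first. An Exactive Plus can show about 30% adducts with in-source CID at maximum, just as with it off. All Ion Fragmentation at only 10 eV leaves about 3%, probably because the cell activates ions more effectively. Half-strength TFA, or a blend with difluoroacetic acid, still gives adducts.

As this is known from only one protein, I'll pilot one lot at 10 eV against no activation, tracking 114 Da satellites and sialic acid loss. If the separation tolerates it, I'll also change entirely to 0.05% difluoroacetic acid. Then I'll run the triplicates, counting only clean, non-overlapping isotope patterns.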